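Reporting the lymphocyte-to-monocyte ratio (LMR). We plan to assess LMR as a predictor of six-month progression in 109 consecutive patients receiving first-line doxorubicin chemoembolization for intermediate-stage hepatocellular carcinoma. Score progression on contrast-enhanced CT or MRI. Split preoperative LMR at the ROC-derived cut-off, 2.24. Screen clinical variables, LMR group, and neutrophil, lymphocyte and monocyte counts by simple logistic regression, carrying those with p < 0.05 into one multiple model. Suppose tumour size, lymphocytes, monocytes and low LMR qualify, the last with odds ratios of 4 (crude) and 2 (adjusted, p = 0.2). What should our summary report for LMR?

Report that low LMR was associated with six-month progression in the unadjusted analysis (odds ratio 4, with its confidence interval), and that the planned model cannot tell us whether it predicts progression independently of clinical factors. Refit before making that claim either way.

LMR is calculated from the lymphocyte and monocyte counts, and both are in the model. Once they are fixed, so is the ratio. The adjusted odds ratio therefore asks only whether crossing 2.24 adds anything beyond the two numbers that determine it. This overlap divides the association among three terms and widens the interval, so a fall to 2 with p = 0.2 could easily occur even if LMR is a useful predictor. Those figures imply a 95% interval of roughly 0.7 to 6, which includes the crude estimate. Tumour size may explain some of the fall, but this model cannot show how much.

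Fit LMR with tumour size and any prespecified clinical covariates the number of events can support, leaving out the component counts. Report that as the adjusted estimate, and disclose the original model and the reason for the change. Fit the counts in a separate model and compare performance to see whether the ratio summarizes them adequately.

Because 2.24 was chosen using these same patients' outcomes, the grouped odds ratios are probably optimistic. Give the result for continuous log LMR too, and describe the cut-off as needing external validation.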